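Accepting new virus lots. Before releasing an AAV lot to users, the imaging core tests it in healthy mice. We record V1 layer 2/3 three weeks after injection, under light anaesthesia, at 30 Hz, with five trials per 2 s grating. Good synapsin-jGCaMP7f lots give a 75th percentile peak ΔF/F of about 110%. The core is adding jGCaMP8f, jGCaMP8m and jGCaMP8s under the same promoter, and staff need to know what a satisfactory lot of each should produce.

1. Give each indicator its own target. Multiply 110% by 0.4 for jGCaMP8f, 0.85 for jGCaMP8m and 1.9 for jGCaMP8s, giving roughly 45%, 95% and 210%. All three beat jGCaMP7f on single spikes, but fast transients peak between frames and probably accumulate less. A shared target would reject good jGCaMP8f lots and pass poor jGCaMP8s lots.
2. Keep processing fixed, because it affects amplitude. Subtract 0.7 times the neuropil, calculate (F − F0)/F0 using the 0.7 s before stimulus onset, and take each cell's peak at its preferred grating.
3. Select cells by one-way ANOVA at P < 0.01 for an evoked increase. A fixed ΔF/F floor would discard real jGCaMP8f responses.
4. Build rejection limits from per-mouse scores with known good lots of the same indicator. The conversion factors rest on limited data and give only an approximate centre.
5. Track responsive fractions separately for each indicator, since jGCaMP8m and jGCaMP8s normally reveal more cells.
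6. Remeasure the targets after changing the frame rate, stimulus, promoter or anaesthesia, because the ratios may shift.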